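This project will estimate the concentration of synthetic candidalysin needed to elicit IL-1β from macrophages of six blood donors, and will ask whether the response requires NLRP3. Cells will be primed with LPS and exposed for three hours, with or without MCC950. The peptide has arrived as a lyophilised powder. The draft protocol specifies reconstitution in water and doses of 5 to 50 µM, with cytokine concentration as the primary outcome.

Readings from water-reconstituted candidalysin can largely reflect suspended microparticles, which understate potency and may trigger NLRP3 themselves. We will therefore dissolve the powder directly in neat DMSO and pilot 0.1–10 µM, concentrating on 1 µM and below, with 1% DMSO in all wells. Inhibitor effects will be estimated within donors at a dose on the rising curve, only after microscopy at 200× shows no microparticles. Because findings differ between laboratories, we will run a water preparation alongside. NLRP3 dependence confined to particulate preparations will be reported as a possible artefact.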